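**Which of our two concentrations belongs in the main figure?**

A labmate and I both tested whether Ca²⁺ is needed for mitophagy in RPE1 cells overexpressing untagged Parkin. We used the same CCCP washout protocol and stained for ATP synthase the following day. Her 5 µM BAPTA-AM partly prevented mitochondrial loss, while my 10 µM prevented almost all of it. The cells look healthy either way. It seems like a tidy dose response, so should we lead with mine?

**Top answer**

Hers may be the better experiment. Doubling BAPTA-AM from 5 to 10 µM can take these cells from a fairly selective mitophagy defect to suppression of the degradation route that all autophagic cargo uses. Your extra inhibition could come entirely from that, and neither healthy morphology nor a smooth dose response would reveal it.

To decide, first agree on one loading procedure, including medium, timing and cell density, and use it for every assay. Plate cells for four chelator levels: none, 2.5, 5 and 10 µM. At each level, include a solvent control, CCCP alone, bafilomycin A1 alone and both drugs. Use 10 µM CCCP for 3 h with the chelator present, and 200 nM bafilomycin over the final 2 h.

Next, lyse the cells, immunoblot for LC3, and divide each LC3-II band by its loading control. Separately for basal and CCCP-treated cells, work out:

flux = LC3-II (bafilomycin present) − LC3-II (bafilomycin absent).

When autophagy is running, blocking lysosomes makes LC3-II pile up. If bafilomycin adds little or nothing, the pathway was already stalled, and that chelator concentration is disqualified. Repeat the blot independently and look for flux that is actually close to vehicle, since a noisy, nonsignificant result proves little. The case for 5 µM is too slim to skip this.

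Then measure clearance at the acceptable concentration, allowing 21 h in fresh medium after the pulse and counting the fraction of cells with over five mitochondria left. Put that result in the main figure beside its LC3 blot. Should no concentration separate the two effects, say that the chelator leaves specificity undetermined.

To strengthen the paper, film the early stages. At 5 µM, look for reduced perinuclear clustering despite normal fragmentation and Parkin recruitment. Add matched EGTA-AM, a slower buffer, to probe whether rapid local signals are involved. Because off-target action remains possible, also knock down the mitochondrial Ca²⁺ uniporter or the three IP3 receptors simultaneously, as removing one isoform can miss the effect.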